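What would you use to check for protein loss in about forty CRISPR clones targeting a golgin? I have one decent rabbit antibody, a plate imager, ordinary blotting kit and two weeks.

I'd screen all forty by immunofluorescence on the plate imager, then blot the best six to eight. Loss of a golgin's compact perinuclear signal is easy to score, and imaging reveals mixed clones that a blot can hide.

Seed duplicate wells in a 96-well imaging plate, around 5,000 to 10,000 cells each, and keep a matching culture plate growing. Include parental and secondary-only wells. Fix in 4% PFA for 15 minutes, permeabilise with 0.1% Triton, block in 3% BSA and stain at the antibody's usual dilution, or try 1:200 to 1:1,000 on parental cells first. Add DAPI and, if you can borrow one, a mouse antibody against a different Golgi protein, to distinguish protein loss from Golgi dispersal. Image at 20x with exposure set on the parental cells.

In week two, blot about 20 µg per candidate beside parental lysate at full, quarter and one-tenth loading to show your detection limit. Large golgins need a low-percentage or gradient gel and wet transfer. Keep the whole membrane to look for truncated products.

If the antibody stains poorly, just blot all forty from 24-well plates, which takes about four gels.

Check where the epitope lies, because one antibody can miss products of exon skipping or downstream initiation. Freeze candidates early, sequence the target site and keep two or three independent knockouts.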